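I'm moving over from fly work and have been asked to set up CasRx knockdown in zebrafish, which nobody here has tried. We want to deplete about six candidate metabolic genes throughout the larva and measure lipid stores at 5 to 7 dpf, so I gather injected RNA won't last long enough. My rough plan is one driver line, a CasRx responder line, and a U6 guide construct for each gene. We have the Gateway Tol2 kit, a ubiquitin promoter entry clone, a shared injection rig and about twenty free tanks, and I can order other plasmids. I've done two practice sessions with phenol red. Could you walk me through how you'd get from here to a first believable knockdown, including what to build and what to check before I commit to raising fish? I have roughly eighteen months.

Keep the driver, since CasRx needs strong expression, but use heat-shock QF-VPR. Avoid ubi:Gal4-VPR: with Tol2, even 15 pg can kill essentially every embryo, apparently through Gal4's DNA-binding domain. UAS also silences over generations in fish. QF-VPR is much better tolerated, though ubiquitous lines can be hard to recover and too weak. Transgenic CasRx is less established than injection, so test early.

1. In months 1 to 2, inject roughly 200 pg CasRx mRNA with 300 pg synthetic tbxta guides. Missing notochords and short tails confirm activity.
2. Meanwhile, build hsp70l:QF-VPR, QUAS:CasRx-2A-GFP and constructs with three guides per gene, using zebrafish U6 promoters and a red eye marker. Include tyrosinase and non-targeting controls.
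3. Inject 25 pg total plasmid with 25 pg Tol2 mRNA at the one-cell stage, comparing nuclear and cytoplasmic CasRx. From 2 dpf, heat shock twice daily for an hour at 37°C. Before raising fish, look for healthy larvae and knockdown by qPCR in sorted GFP-positive cells at 5 dpf.
4. Around months 6 to 8, screen founders, keeping three independent CasRx lines. Twenty tanks means putting driver and responder on one plasmid and starting with controls and two candidates.
5. By month 12, cross F1s. Expect partial knockdown, checking unrelated transcripts for collateral cleavage.
6. Score Oil Red O blind against equally fed and heat-shocked siblings, then confirm with independent guides. Work beyond 5 dpf usually needs ethical approval.

Run Cas9 F0 knockouts alongside, with three guides per gene. They can rank all six candidates within weeks and become your fallback if CasRx disappoints.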